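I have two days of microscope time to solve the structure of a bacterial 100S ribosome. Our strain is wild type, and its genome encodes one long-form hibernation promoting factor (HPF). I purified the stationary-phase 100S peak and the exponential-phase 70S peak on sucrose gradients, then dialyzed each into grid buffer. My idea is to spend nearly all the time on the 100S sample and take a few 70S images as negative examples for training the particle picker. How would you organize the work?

Change the role of the 70S sample first. It may hold plenty of authentic dimers, so using it for negative examples could teach the picker to reject your target.

Long HPF forms a stable dimer with two ribosome-binding domains. With only one occupied, the complex travels in the 70S band, and the other can probably catch a vacant ribosome afterward. Yield should depend on the HPF-to-ribosome ratio, with excess HPF favoring monomers again. This explanation is inferred and the supporting evidence is narrow, so let your own grids decide.

Before the session, screen both dialyzed samples, expecting a mixture in each. If both contain many pairs, collect fully on both. For a true negative, purify ribosomes from a mutant without HPF or without its C-terminal dimerization domain.

Next, annotate a subset of each dataset by eye. With D dimers and M monomers, 2D/(2D+M) gives the paired share of ribosomes. Report it as a property of the grid, since the cells may differ.

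Use those annotations to judge the picker. Whole-dimer picks often miss the thin middle of the particle, and classification in 2D and 3D can fail to clear out monomers. Switch to manual picking if that happens. You could also try a newer picker, or pick single ribosomes and search for partners, but validate either one.

Accept pairs as dimers when they show a consistent 30S–30S interface, allowing substantial rotation between the halves. Tag them by fraction and classify them jointly. If both origins are spread across the classes, merge them. Then refine one ribosome or subunit under a soft mask, which should give much finer detail than the flexible whole.

If the 70S sample does show dimers, put some dialyzed material through a second gradient and assay it for HPF by immunoblot or mass spectrometry. Finding a 100S peak would place their formation before freezing.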